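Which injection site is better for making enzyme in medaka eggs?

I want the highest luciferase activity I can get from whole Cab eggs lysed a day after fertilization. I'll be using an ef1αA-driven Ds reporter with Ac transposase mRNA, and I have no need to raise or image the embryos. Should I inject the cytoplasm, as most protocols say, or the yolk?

Choose the yolk. Your combination gives about 3.5 times the activity per unit of protein there, for a modest drop in survival, from around 80% to 70%. The customary site is better for expression in the embryo's own cells, but it leaves your lysate weaker.

Put 2–4 nL into each one-cell egg, with plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL, and incubate at 28°C. Verify the benefit for your protein by splitting a few clutches between both sites and uninjected controls. Let activity above background per injected egg decide.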